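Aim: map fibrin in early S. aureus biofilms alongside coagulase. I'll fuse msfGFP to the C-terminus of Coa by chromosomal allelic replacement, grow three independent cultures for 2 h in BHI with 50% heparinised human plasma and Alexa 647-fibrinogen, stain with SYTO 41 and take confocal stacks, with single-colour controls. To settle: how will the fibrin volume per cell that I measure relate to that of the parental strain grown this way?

The main thing to weigh is whether adding about 27 kDa of msfGFP stops Coa from making fibrin, leaving you imaging an inactive protein in an altered matrix. Coa activates prothrombin by binding it through the N-terminal D1 and D2 domains and inserting its own N-terminus into the activation pocket. That end is generated by signal peptide cleavage and is untouched in your construct. The tag sits at the far end, beyond a long linking region and the fibrinogen-binding repeats. It could slightly affect how those repeats position the protein, but they aren't needed for prothrombin activation, so a large loss of activity is unlikely.

A related possibility is that the fusion is secreted less efficiently. However, superfolder GFP variants tolerate Sec export comparatively well, and allelic replacement keeps the native promoter, signal peptide and copy number. Secretion would have to fall substantially to produce a clear change in fibrin volume, particularly as the second coagulase, von Willebrand factor-binding protein, still contributes. That backup also means normal fibrin wouldn't by itself prove that the fusion is fully active.

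Heparin might seem likely to suppress fibrin formation, but it works through antithrombin, which inhibits the Coa–prothrombin complex poorly. It therefore limits ordinary plasma clotting while allowing bacterial coagulation in both strains.

I'd expect fibrin volume per cell to be about the same as in the parent, with a ratio near one within culture-to-culture variation, and similar fibrin around and between the clusters. Grow the parent alongside with the same plasma batch and inoculum, and apply the same Alexa 647 threshold and SYTO 41 segmentation to both. The plan is sound as it stands.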